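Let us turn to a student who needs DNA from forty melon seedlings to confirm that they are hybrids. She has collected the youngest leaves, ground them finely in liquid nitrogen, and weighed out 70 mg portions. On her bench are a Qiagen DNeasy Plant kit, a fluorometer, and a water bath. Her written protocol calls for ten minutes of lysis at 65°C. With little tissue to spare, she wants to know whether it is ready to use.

You may remember that young melon leaves can yield more DNA when lysed at room temperature. Ask yourselves when that applies. It happens with the Norgen Plant/Fungi kit, in which CTAB lysis is followed by a silica column. The proposed explanation, still unproven, is that heat releases polysaccharides that impair binding in that system.

Now look at her bench. She has a DNeasy kit, and its lysis detergent is SDS. When you are unsure of a detergent, consult the safety data sheet. Her plant fits the pattern, but her chemistry does not. Evidence on omitting heat with SDS is sparse, and it gives her no reason to expect a gain. She might even lose DNA.

So she should go ahead as written. She adds the lysis buffer and RNase A, incubates for ten minutes at 65°C with occasional inversion, and completes the column steps. Then she measures each eluate on the fluorometer and sets up her hybrid tests. The water bath stays on.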